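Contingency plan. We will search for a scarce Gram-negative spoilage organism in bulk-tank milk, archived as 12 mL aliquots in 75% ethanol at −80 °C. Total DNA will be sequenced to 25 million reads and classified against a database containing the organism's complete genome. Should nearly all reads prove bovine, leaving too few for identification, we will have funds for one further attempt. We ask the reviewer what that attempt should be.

Reviewer's comment. A gap in the database would be the usual suspect, but the genome is already included. What shapes your options is that the material will have had a treatment widely assumed to spoil it for selective methods. Such assumptions often overstate the loss, because a detectable feature can be tougher than the specimen as a whole. Vesicle preparations treated with dissolving detergent can still produce almost undiminished fluorescent spots in cells, though nobody knows why.

Here one might suppose that ethanol leaves bacteria too leaky to withstand enzymatic removal of cow DNA. You would then spend the reserve on more bovine reads, or abandon a usable archive.

Try selective host lysis next, since it can succeed on ethanol-preserved milk. Pellet 4 mL at 16,000 × g, drain well, take up in 200 µL of PBS and run HostZERO. Support comes from a single species, so compare depleted and undepleted portions, with unspiked milk and milk spiked before preservation. Sequence each kit's blank, especially if your organism is a Pseudomonas, because contamination can imitate enrichment of that family. If target reads per million climb clear of those backgrounds, make depletion your first-line method.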